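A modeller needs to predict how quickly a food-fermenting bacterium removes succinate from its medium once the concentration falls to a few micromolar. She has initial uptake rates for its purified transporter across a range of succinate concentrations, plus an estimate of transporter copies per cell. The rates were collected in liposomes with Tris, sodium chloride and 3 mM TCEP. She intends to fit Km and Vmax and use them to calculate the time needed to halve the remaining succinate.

A direct fit could make clearance look many times too slow, because the assay contained a possible inhibitor that the medium lacks. TCEP is a tricarboxylate. Although larger than succinate, it can inhibit a dicarboxylate transporter, and a few millimolar can leave almost no uptake.

Suppose substrate at concentration S and additive at concentration I compete for one site, with inhibition constant Ki. Empty, substrate-bound and additive-bound carriers then have relative weights 1, S/Km and I/Ki. Only the substrate-bound share transports, so

v = Vmax × S/(Km(1 + I/Ki) + S).

Dividing by the additive-free rate gives the fraction remaining:

f = (Km + S)/(Km(1 + I/Ki) + S).

The saturation curve is still a hyperbola, so a good fit gives no warning. Its apparent Km is simply multiplied by 1 + I/Ki. Well below Km, the half-time is 0.693 × Km/Vmax, with Vmax expressed per culture volume, and it inherits that factor. A purely illustrative Ki of 0.3 mM would make her prediction elevenfold too long.

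The remedy is to obtain new rates.

1. Identify every ingredient with multiple acidic groups, counting purification carryover.
2. Drop the TCEP, or substitute β-mercaptoethanol or at most 0.5 mM TCEP.
3. Titrate each suspect at low succinate, where competition is strongest, against additive-free and protein-free controls. Hold final pH, sodium and potassium fixed, and accept only levels with f close to 1.
4. Compare 3 mM β-mercaptoethanol to check for redox effects, and test whether high succinate relieves inhibition.
5. Remeasure the saturation curve in the accepted buffer, refit, and calculate the half-time from those parameters.

She should not merely correct the old fit with this equation. The evidence covers one transporter, and TCEP inhibition can rise more steeply than simple competition allows, possibly in part through acidification. A thermal shift could support direct binding, but it would not supply Ki.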